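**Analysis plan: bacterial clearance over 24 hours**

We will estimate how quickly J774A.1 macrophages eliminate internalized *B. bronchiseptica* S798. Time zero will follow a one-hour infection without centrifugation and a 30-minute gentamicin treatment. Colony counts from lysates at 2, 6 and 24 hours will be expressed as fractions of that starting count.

Because starting recovery should be near 0.01%, even scarce extracellular survivors would inflate it, and their later death would mimic clearance. Limited, informal evidence indicates that complete killing requires about 1 mg/mL, tenfold the conventional dose.

We will therefore give cell-free full inocula 0, 0.1, 0.3 or 1 mg/mL for 30 minutes, wash them and plate them entirely. We will adopt the lowest colony-free dose, provided untreated bacteria grow. Since membrane damage admits gentamicin, we will analyse only runs with lactate dehydrogenase release near uninfected levels.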